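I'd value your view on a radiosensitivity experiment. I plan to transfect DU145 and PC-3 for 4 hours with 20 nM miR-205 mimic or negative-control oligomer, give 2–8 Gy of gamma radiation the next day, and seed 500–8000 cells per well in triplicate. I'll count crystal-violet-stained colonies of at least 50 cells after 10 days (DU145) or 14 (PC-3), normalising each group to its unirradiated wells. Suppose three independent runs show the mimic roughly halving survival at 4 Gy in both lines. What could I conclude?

Your comparison depends on whether normalisation removes what the mimic does without radiation. Both groups share the transfection and oligomer exposure, and any simple reduction in plating efficiency cancels against each group's own unirradiated wells. Slower growth might cancel less completely, because irradiated colonies already lag and more could miss the 50-cell threshold. To explain your result, though, about half the surviving mimic colonies would have to fall just short. Fifty cells takes only about six doublings, for which 10 and 14 days leave reasonable room, and the mimic is diluted as cells divide. I would worry only if those wells contained many healthy, undersized colonies.

Seeding density also differs between irradiated wells and their reference, and colony formation need not be proportional across 500–8000 cells. With the same seeding scheme for mimic and control, much of that error is shared. The remainder would have to be strongly mimic-specific and reach twofold in both lines, which is unlikely if colonies are distinct and countable.

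You could reasonably conclude that the miR-205 mimic radiosensitises DU145 and PC-3 cells in vitro, roughly halving clonogenic survival at 4 Gy beyond its effect on unirradiated cells. Report the plating efficiencies and full survival curves, and derive any dose enhancement factor from those curves, since halving survival does not mean doubling the effective dose. The experiment leaves open the mechanism and whether endogenous miR-205 levels have the same effect.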